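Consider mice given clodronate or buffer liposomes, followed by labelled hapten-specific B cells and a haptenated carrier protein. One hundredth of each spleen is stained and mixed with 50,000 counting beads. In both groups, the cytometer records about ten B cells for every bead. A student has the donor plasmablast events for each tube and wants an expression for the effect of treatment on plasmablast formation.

The cytometer samples beads and cells in equal proportion, so:

Cells per spleen = (cell events ÷ bead events) × 50,000 × 100.

Let N be the donor plasmablast count, B the total B cell count, and f the fraction N ÷ B. Since N = B × f, comparing treated mice with controls gives:

Fold change in N = fold change in B × fold change in f.

When clodronate shrinks the B cell pool and donors shrink with it, the first factor drags down every subset and imitates defective priming. One then compares f, calculated within each spleen, and reports B separately.

Here, ten B cells per bead gives B = 50 million in both groups. The first factor is therefore one, and N and f change identically. The student should use ordinary absolute counts, comparing log N between treatments and blocking by experiment if there are repeats.

Whether B falls after clodronate varies from one laboratory's reports to another's, so recalculate it for each new cohort.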